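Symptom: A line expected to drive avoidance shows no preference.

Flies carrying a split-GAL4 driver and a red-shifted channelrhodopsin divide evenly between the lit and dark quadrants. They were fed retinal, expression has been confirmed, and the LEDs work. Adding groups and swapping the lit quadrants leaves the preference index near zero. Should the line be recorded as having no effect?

Not yet. Empty split-GAL4 flies carrying the effector can be attracted to red light, so an even split may conceal avoidance. Neither replication nor swapping removes that attraction. Cross the matching empty split-GAL4 to your effector stock and interleave the offspring with your line, keeping retinal, rearing and light identical. Do not substitute empty conventional GAL4, which may lack the attraction. Subtract the control's mean index from the line's, and read a reliably negative difference as relative avoidance. Evidence for the attraction is limited, so measure its size on your own rig.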